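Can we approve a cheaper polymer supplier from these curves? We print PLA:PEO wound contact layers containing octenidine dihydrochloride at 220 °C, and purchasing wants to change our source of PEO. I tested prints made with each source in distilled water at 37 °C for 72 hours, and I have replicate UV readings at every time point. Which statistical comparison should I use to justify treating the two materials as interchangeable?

Hold off on the statistics until you know your test can detect a difference. At your print temperature, octenidine may become poorly soluble in water while retaining its antibacterial effect. Both curves could then sit at the same solubility ceiling, even if one material can release most of its drug and the other very little.

Rerun both in 2 wt% Tween 20. To set the volume, take neat drug through your extrusion and printing temperatures and times, then measure its solubility in that solution at 37 °C. You need V ≥ 3 × drug per specimen / solubility, and 20 mL is a sensible starting point. The catalogue solubility of the unheated salt won't do here.

Tween can absorb at 280 nm, so prepare standards in it and blank with drug-free prints. Extract the leftovers to check recovery, then compare profiles against limits agreed beforehand.

There is not much evidence behind this yet, but your water curves provide a direct check. Compare suppliers in simulated wound fluid too, because surfactant likely flatters real delivery.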